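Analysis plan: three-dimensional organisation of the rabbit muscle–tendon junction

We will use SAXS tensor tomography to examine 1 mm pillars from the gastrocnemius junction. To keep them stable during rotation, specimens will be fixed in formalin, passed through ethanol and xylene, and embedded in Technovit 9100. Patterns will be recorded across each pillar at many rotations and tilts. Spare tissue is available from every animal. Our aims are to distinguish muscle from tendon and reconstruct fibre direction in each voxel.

The analysis will rely primarily on shifted muscle peaks. Technovit 9100 embedding can remove all collagen D-period peaks, yet leave broadened myofibril (1,0) and (1,1) peaks at about 1.4 times native q. Reconstructing native windows could thus miss both tissues. We will not infer peak survival from tendon's strength or from tissue kept in ethanol alone, where muscle peaks are the ones that disappear.

1. We will measure unprocessed tissue from each animal, because even this can lack muscle peaks. A second piece, withdrawn after xylene, will show whether any loss precedes embedding.

2. We will divide the reference muscle positions by 0.7. Native peaks near 0.17 and 0.30 nm⁻¹ suggest starts around 0.25 and 0.43 nm⁻¹.

3. We will refine those starts on summed equatorial sectors before choosing the q range to reconstruct. Each voxel's equatorial profile will be fitted with two Gaussians plus background, using wide position and width bounds. Spacings will follow from d = 2π/q.

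4. We will search summed meridional profiles for orders at q = 2πn/D, with D near 64–67 nm. Without them, collagen peaks will be neither fitted nor used for segmentation, and tendon will be identified by subsequent histology. Missing peaks will not be scored as collagen loss or disease.

5. Wherever collagen orders remain, including in controls, we will fit the fifth and sixth, as the third can overlap muscle peaks. An increased sixth-to-fifth intensity ratio will be flagged as possible dehydration.

6. We will accept muscle assignments when the positions have a ratio near √3 and the scattering is perpendicular to the fibres. All embedded spacings will be reported as altered by processing.

Support for these starting values is sparse and comes from cattle, so a pilot pillar will first be scanned at our intended thickness and exposure. Any measurement of the collagen period will use companion tissue kept in formalin alone.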